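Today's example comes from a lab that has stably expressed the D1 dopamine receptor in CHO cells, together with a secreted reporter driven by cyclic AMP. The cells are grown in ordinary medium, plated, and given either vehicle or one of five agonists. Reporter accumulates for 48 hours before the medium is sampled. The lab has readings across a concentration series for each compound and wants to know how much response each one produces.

Subtract the mean vehicle reading from each agonist reading on the same plate, and plot the difference against concentration. The ordinary analysis is the right one here.

Now, why might you have hesitated? A slow, cumulative assay can mislead you when the host makes the ligand for the receptor you have added. PC12 cells store and release dopamine, and once given D1 they extend neurites unprompted, apparently by stimulating themselves. Stable selection does not cure this. With those cells you would grow and plate in an antagonist, wash it away, and test agonists while depleting dopamine with reserpine.

But look at our host. CHO cells come from hamster ovary, and they have no dopamine stores to release. We have the same receptor and a similar timescale, yet the source of the trouble is missing. Reserpine would have nothing to deplete, and an antagonist in the growth medium would only bring a risk of carryover. So this lab can keep its culture routine and fit curves to the readings it already has.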